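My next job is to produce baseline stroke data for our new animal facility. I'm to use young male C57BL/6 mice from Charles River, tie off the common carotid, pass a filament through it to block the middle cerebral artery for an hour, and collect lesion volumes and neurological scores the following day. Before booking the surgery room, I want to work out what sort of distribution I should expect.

I should be ready for two kinds of lesion. Tying the carotid can infarct the posterior cerebral artery territory as well as the intended one, and affected mice have roughly twice the lesion volume and worse deficits. A single mean would hide that. Loosening the tie after the hour wouldn't remove the risk, because temporary closure can do it too.

I can't predict our rate, since results differ between labs. I'll ask a blinded colleague to score about 20 brains for hippocampal and thalamic infarcts, and I'll account for early deaths and exclusions. Finding none wouldn't rule out a low rate, but I would then keep the protocol and continue monitoring.

If they appear, they will matter for later treatment comparisons. The remedy is to keep the carotid open, enter through the external carotid with a filament coated over 1.5 mm, and temporarily tie the pterygopalatine artery so that collateral flow doesn't weaken the ischemia. In that case I'll randomize mice between the two operations, and adopt the new one if posterior infarcts become rarer with Doppler flow still falling by more than 80%.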